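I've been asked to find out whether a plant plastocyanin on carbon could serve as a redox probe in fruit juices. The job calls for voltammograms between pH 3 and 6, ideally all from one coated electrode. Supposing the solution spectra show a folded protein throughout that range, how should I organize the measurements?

Good spectra won't settle whether the electrode works. The copper protein AcoP stays folded in solution at pH 2.8, yet loses most of its graphite wave at pH 3.5. Informal experience suggests that going back to pH 4.8 doesn't revive it. Whether plastocyanin behaves similarly is something I have to test.

I'll get a steady wave at pH 6 and work downward, finishing at pH 3. After each exposure, I'll return to pH 6 and rescan over time, alongside a control transferred equally often at pH 6. If they match, I can reuse the coating. A lasting extra loss means fresh coatings for each pH and smaller steps.

Why would a protein that tolerates acid go silent? For AcoP, the probable answer is that its structure changes on the surface, though it might instead sit in an orientation that transfers electrons poorly. My procedure is the same either way.

I'll recommend the probe only for juices within the range where its wave holds steady.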